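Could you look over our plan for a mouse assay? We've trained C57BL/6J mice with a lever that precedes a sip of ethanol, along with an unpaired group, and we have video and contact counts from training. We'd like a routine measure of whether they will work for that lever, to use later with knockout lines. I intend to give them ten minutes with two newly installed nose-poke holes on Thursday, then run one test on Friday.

Extend Friday's test to about four consecutive days. In rats, an ethanol cue can fail to show conditioned reinforcement at first, then show it in only some later sessions, and possibly only in sign-trackers. That evidence comes from one laboratory, and others commonly see food-cue effects in one session with no habituation described. It may not carry over to mice, so use this cohort to check.

1. Identify the sign-trackers, meaning mice that engaged the lever, from your training records.
2. Keep Thursday free of cues and ethanol, and use its counts to balance sides. It won't ensure an effect on Friday, and exploration is still an unproven reason for the delay.
3. Test without ethanol, starting from the rat settings. Give 2.5 seconds of lever for each of the first three active pokes, then use variable-ratio 2. Allow 30 minutes from the first active poke, stopping at 60 if none occurs.
4. Estimate paired (active − inactive) minus unpaired (active − inactive), analyzing group, hole and session jointly. Prespecify and correct your comparisons, including sign-trackers versus other paired mice.

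Review both holes across all four days before settling the knockout protocol.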